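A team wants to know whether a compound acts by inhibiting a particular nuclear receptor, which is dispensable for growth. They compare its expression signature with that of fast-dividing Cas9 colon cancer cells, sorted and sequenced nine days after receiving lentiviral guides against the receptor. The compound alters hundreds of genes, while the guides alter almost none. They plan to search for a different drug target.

**Does the mismatch exclude the receptor?**

No. A knockout pool's response can appear on days 3–5 and vanish around day 7, even after sorting. Selection or compensation could have erased it.

**What should the team do first?**

They should transduce again, collect knockouts and controls on day 4, and compare the compound's signature with changes that several guides share.

**How can they tell whether timing mattered?**

Findings elsewhere conflict, so they should also resample those cultures on day 9. A reproducible early signature that then disappears would show that the original comparison was misleading.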